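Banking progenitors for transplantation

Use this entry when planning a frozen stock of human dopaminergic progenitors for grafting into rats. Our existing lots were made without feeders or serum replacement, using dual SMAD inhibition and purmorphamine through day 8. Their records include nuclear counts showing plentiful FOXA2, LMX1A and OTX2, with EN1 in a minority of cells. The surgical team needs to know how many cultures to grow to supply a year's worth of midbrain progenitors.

Counts like these arise because cells switch on FOXA2, LMX1A and OTX2 before acquiring full midbrain identity. Removing purmorphamine at that point can leave EN1 low, even with suitable WNT and FGF8 settings. A bank sized from FOXA2 may therefore hold far fewer of the intended cells than expected.

1. Set up at least three differentiations, each split between day 8 purmorphamine withdrawal and continuous exposure. Extension can raise EN1 substantially, but the supporting evidence is sparse. Treat the arms identically otherwise.
2. On day 0, feed Neurobasal with B27, 100 nM LDN193189, 10 µM SB431542 and about 0.8 µM CHIR99021. Titrate CHIR to lower OTX2 transcripts slightly without inducing GBX2, which would signal excessive caudalization. End SB431542 on day 5.
3. Start 2 µM purmorphamine and 100 ng/mL SHH on day 1, as earlier addition risks weaker LMX1A or variable batches. Maintain both through patterning, except for purmorphamine in the withdrawal arm.
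4. Include 100 ng/mL FGF8b from day 9 and 7 µM CHIR from day 11 until harvest. Collect both arms on day 16, because EN1-positive cells are still accumulating after day 13.
5. Select the arm with the consistently larger EN1/LMX1A fraction among all nuclei, provided FOXA2 and OTX2 hold. This is the deciding measurement, since the other percentages can look identical and transcript levels do not count cells.
6. Verify OTX2 co-expression and low GBX2 and KROX20, because anterior hindbrain also makes EN1. Then refine harvest day and the CHIR boost one at a time to distinguish their effects.
7. Mature a thawed sample and look for EN1 and FOXA2 in TH-positive neurons to confirm that identity persists.
8. Divide the required progenitor number by the yield per culture, calculated as viable thawed cells multiplied by the double-positive fraction. Assess grafts separately, because longer exposure has not itself been shown to improve them.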